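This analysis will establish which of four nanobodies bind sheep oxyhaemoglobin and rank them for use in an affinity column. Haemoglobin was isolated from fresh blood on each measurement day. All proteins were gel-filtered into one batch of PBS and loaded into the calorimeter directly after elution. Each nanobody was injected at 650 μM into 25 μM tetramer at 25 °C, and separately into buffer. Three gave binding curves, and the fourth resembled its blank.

All four titrations will be analysed as recorded. Loss of binding through handling, probably by oxidation, is a concern when millimolar oxyhaemoglobin is held overnight without reductant. Here it was isolated the same day and measured dilute, directly off the column, so no repeat with reductant is warranted.

Each nanobody's buffer titration will be subtracted from its integrated heats. The three curves will be fitted to a model of identical, independent sites to obtain the dissociation constant, enthalpy and stoichiometry. One site per αβ dimer would correspond to two nanobodies per tetramer. Fits that stop short of saturation will be flagged as approximate. Candidates will be ranked by dissociation constant, with those indistinguishable within error treated as tied.

The fourth nanobody will be listed as giving no detectable binding heat at 25 °C. It will receive the standard follow-up of a run and blank at a second temperature, to test for near-zero enthalpy, and then a pull-down. If both are negative, it will be dropped from consideration for the column.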